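Importazole is used to test whether a protein needs a particular carrier to enter the nucleus. Yet it can also reduce the total amount of a plasmid-encoded protein, possibly because plasmid expression itself requires nuclear import. The weakened nuclear signal then exaggerates the transport defect.

MG132 blocks the proteasome, so proteins normally destroyed there should accumulate. After long, strong treatment, an introduced protein can instead dwindle, because its messenger RNA falls for unknown reasons. Both drugs alter the supply of the very signal used to judge them.

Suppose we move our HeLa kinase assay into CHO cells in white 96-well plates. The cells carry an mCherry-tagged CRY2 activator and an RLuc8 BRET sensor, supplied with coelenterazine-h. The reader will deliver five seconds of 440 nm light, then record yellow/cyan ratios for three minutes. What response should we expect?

Here too, the intervention reaches the source of the signal and could change it directly. Light corresponds to the drugs, and luciferase emission to protein production, although the mechanisms differ. In HeLa cells, light near 440 nm can suppress RLuc8/coelenterazine-h emission for up to about two minutes, raising the ratio as though the kinase had responded. In CHO plates, suspect an inflated early rise, and settle it as follows.

1. Give the proposed pulse to sensor-only wells containing substrate. A ratio rise without CRY2 reveals the artifact.
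2. Stimulate instead for 100 ms at 490 nm, excluding wavelengths near 440 nm. Start around 55 µW/cm², which can suffice in HeLa cells.
3. Confirm by imaging that the chosen dose moves mCherry to the membrane.
4. Repeat the sensor-only test with the new pulse. The ratio should stay flat.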